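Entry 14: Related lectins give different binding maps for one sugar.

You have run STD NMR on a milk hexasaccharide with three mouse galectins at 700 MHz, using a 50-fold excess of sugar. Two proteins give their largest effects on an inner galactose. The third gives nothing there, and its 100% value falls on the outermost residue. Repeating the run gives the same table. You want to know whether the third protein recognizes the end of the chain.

The inner galactose may still be binding. Exchange between free and bound states can broaden contact protons until their STD disappears, even with this much excess sugar. Normalization then gives 100% to a signal that merely survived.

1. Record the sugar alone with matching buffer, field and temperature. Label anything already broad as undetermined.
2. Overlay it on each protein's off-resonance spectrum, including one without a relaxation filter. Compare the width and height of every assigned signal.
3. If particular protons broaden severely only with protein, withdraw that protein's percentages. Mark those protons as probably involved, with unmeasurable STD, and separately mark survivors with clear STD. A broadened inner residue and a saturated outer one probably both participate.
4. Where there is no marked selective broadening, calculate (I_off − I_on)/I_off and normalize to the strongest proton. Compare numbers only among these proteins.

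Reserve "no contact detected" for sharp residues without STD. Broadening is indirect evidence, so test it by adding lactose as a competitor, which should sharpen the affected lines. If everything is broad, check shimming, viscosity and aggregation.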